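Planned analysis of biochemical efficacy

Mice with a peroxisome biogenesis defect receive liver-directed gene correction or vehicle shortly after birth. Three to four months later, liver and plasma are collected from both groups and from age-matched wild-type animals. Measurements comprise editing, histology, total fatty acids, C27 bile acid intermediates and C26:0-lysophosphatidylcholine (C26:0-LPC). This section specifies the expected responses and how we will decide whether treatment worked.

Each lipid pool receives its own prediction, because sharing a fatty acid does not imply sharing sources or turnover. Hepatic total C26:0, phytanic acid and C27 intermediates should approach wild type and will determine efficacy. C26:0-LPC should stay near untreated levels, even in liver.

For markers separating the controls, we will report (untreated − treated) / (untreated − wild type) with confidence intervals. Persistent C26:0-LPC will suggest inadequate correction only if editing, histology and responsive lipids are also poor. These expectations rest on one mouse model, so later sampling should test their duration.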